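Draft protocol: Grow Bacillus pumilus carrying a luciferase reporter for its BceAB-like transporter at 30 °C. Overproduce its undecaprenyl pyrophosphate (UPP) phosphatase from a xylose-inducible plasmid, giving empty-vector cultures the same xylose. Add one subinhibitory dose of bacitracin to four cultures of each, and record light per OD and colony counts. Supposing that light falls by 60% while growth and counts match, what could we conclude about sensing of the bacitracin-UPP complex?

Comments: The inducer is an obvious suspect, but both strains receive equal xylose. The harder issue is that a smaller output is being used to identify what a sensor detects. An enzyme in excess may affect more than its substrate, and a cell that responds less to everything looks, at one dose, like a cell short of target.

In Bacillus subtilis, overproducing the corresponding phosphatase can halve the response without changing sensitivity, growth or viability, and responses to drugs with other targets drop too. The cause is unknown and findings elsewhere are mixed, so for your species this is a suspicion to test. The supposed result would be inconclusive, and reporting it as UPP dependence could mistake general dimming for recognition.

What would count is a drug-specific change in the half-maximal dose, or EC50, because less target should require more drug to form the same amount of complex. Revise as follows.

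1. Add a deletion of the main UPP phosphatase, if viable, with its complemented strain. Accumulation may be easier to interpret.
2. Run full subinhibitory dose series, including zero, at an early steady state.
3. Compare raw plateaus, scale each curve from its own minimum to maximum, and fit EC50.
4. Repeat with a drug that activates this transporter through another target, and accept UPP dependence only if the shift is confined to bacitracin.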